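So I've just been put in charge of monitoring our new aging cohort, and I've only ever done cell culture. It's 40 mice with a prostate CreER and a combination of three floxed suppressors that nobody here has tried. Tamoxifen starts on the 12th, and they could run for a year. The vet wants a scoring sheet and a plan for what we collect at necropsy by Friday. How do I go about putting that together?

Start with your approved animal protocol and the facility's scoring template, and draft one page for monitoring and one for necropsy. Cover the whole mouse, because an untried combination can produce tumors outside the prostate first.

Score weight, body condition, coat, activity, breathing, pallor, gait, abdominal swelling, urination and lumps anywhere, each from 0 to 3 with a defined action. Take baselines before the 12th, check daily during tamoxifen and the following week, then score weekly, increasing when signs appear. Typical endpoints are 20% weight loss, body condition of 2/5 or less, or a mass that ulcerates or reaches your protocol's limit. Inability to urinate, labored breathing or paralysis needs immediate action. Tumors can mask weight loss, so ask the vet to teach you body condition scoring and bladder palpation.

At necropsy, photograph everything and weigh the urogenital tract. Collect prostate lobes, seminal vesicles, bladder, kidneys, lumbar nodes, liver, spleen, lungs, spine, femur and anything abnormal. Freeze a piece of each tumor for recombination PCR, then fix the rest in ten volumes of 10% neutral buffered formalin for 24 to 48 hours before moving to 70% ethanol.

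Practice on surplus males first, name a weekend backup, and ask staff to refrigerate, never freeze, any mouse found dead.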